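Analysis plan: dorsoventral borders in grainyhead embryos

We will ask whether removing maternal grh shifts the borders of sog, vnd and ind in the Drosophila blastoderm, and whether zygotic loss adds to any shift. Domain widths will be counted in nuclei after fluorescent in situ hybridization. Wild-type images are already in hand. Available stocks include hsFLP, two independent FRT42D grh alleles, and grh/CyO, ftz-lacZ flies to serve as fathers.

Females carrying grh over the widely used 2R ovoD chromosome do not survive, probably because the insertion disrupts grh. Dominant female-sterile selection is therefore unavailable, and clones will be recognized by loss of maternal GFP.

**Embryo production.** For each allele, hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae will receive one hour at 37°C on two successive days. The resulting virgins will be mated to wild-type or grh/CyO, ftz-lacZ males, all lacking GFP.

**Inclusion.** Only embryos hand-picked as GFP-negative before fixation will count as maternal mutants. Unshocked mothers should yield essentially none. Because material will be scarce, probes will be multiplexed.

**Genotyping.** Half the selected embryos from balanced fathers should stain for lacZ. However, ftz-lacZ may be undetectable without maternal Grh, so treating unstained embryos as zygotic nulls could inflate that class up to twofold. If staining falls well below half, we will validate another marker or record zygotic genotype as unknown.

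**Comparison.** We will report the full range of widths in closely staged embryos, separately for each allele and paternal cross.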